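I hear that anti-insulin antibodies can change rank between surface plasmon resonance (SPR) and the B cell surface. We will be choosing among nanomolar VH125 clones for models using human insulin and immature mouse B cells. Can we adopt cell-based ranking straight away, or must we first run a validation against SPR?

Taking the top SPR clone is customary, but it can throw away one that looks twofold weaker yet keeps insulin about tenfold longer on cells. So yes, switch now for your culture models. It is a workable approach and your best bet, though not proven superior.

Shortlist clones within severalfold of the SPR leader, display them as receptors, and compare occupancy and dissociation half-life at matched surface expression. Predicting capture in animals does need a prior check, at 37 °C with the host's insulin. For culture, go ahead and select on the cell measurements.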